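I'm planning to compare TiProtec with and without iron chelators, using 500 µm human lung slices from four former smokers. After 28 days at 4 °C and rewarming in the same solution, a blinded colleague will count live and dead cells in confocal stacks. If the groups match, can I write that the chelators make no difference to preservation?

Your sentence would cover everything that the tissue does, while your observation covers one modest requirement. Defects further along are invisible to such a check, so it errs towards reassurance. In some mutant flies, for example, the structures that separate developing sperm move just as they should while failing to enclose the sperm in membranes.

For you, the reassuring sight is dye exclusion, and the unseen step is metabolic recovery. Matching counts would justify "similar membrane integrity", but anything broader could steer readers to the worse solution.

Under your conditions, expect about half of fresh metabolic activity without chelators and only a tenth with them, despite similar staining. Loss of needed iron is a possible explanation. Add a functional comparison: record each donor's baseline after an overnight rest, randomize punches between solutions, and on day 28 rewarm for three hours before two hours in Alamar Blue. Base your claim on that, and meanwhile omit deferoxamine and LK 614 from slices kept this long for metabolic work.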